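RNA-binding mutants of HIV integrase are meant to reveal what contact with RNA does for virus maturation. But I read that the altered residues also hold a host protein, INI1. The mutants can pass folding and catalysis checks while losing both partners, so their defects can't be assigned to RNA alone.

Certain kinases may pose a similar problem. Their SH2 domain grips partners and also switches on the catalytic domain by touching it. A mutation in the gripping pocket may disturb that contact, inflating the apparent need for partners. In both cases, one function is billed for what may be the loss of two.

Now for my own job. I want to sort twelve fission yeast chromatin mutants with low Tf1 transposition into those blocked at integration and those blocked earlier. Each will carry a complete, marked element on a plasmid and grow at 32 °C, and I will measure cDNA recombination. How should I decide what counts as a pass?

I need a reference in which integration alone fails, so I must ask what else my chosen mutation would remove. A frameshift would be my version of the RNA-binding or pocket mutant, with catalysis as its target and the protein's presence as the extra casualty. For Tf1, that presence is known to boost recombination. My chromatin mutants should retain the boost, which could conceal an earlier defect.

Unlike the HIV case, there are mutations that separate these functions. I'll make three active-site substitutions, confirm that they leave protein levels normal and abolish integration, and count recombinants per viable cell in liquid culture. They should average about 67% of wild type, so a strain matching the frameshift's 45% is a third short. I'll put the pass mark just under my measured mean, and set aside any strain with Gag or integrase down twofold or more.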